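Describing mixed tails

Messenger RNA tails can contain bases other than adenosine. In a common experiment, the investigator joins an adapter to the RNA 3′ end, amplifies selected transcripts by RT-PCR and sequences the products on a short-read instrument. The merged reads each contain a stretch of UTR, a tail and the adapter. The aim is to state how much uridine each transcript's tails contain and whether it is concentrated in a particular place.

A dependable description requires two kinds of library. Amplicons alone may make uridine look as common as adenosine at the tail's first base, even where other approaches show little enrichment. Greater depth only measures the same biased pool more precisely.

Begin by locating the UTR boundary against the genome. For each position, calculate the uridine fraction as tails with uridine there divided by tails extending that far. Remember that a primer ending in thymidines underrepresents U-ended molecules.

Next, repeat the measurement on matching material without adapter-anchored, gene-specific PCR. Ribodepleted RNA-seq is economical for the first positions, since several dozen junction reads resolve a tenfold difference from a starting value near one half. Sanger clones cannot fill this role, because they share the ligation and amplification.

Finally, list counts for each transcript and method, and assess occurrence, abundance and location separately. Only concordant features support biological conclusions. Unconfirmed ones should be labeled as amplicon observations that may be technical. The bias is too poorly characterized for numerical correction, so each new system needs its own comparison.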